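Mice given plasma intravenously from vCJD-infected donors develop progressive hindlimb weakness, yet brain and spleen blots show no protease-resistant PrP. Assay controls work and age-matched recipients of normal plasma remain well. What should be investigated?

Look at the spinal cord first, as this could still be prion disease. Intravenous vCJD plasma can cause PrP deposits detectable only by cord immunohistochemistry, or brain lesions with no detectable abnormal PrP. Both forms leave brain and spleen blots negative and can be transmissible.

- For atypical or localised prion disease, examine brain, brainstem and cervical, thoracic and lumbar cord with roots, blinded, for vacuolation, neuronal loss and gliosis. Immunostain for PrP, for example with SAF-32, validated on positive and aged negative cord. Test cord, brain and spleen by PMCA or a vCJD-validated RT-QuIC, since working blot controls don't exclude scarce or protease-sensitive PrP.
- For immune-mediated damage, look for inflammation and demyelination in cord, roots and sciatic nerve, and include muscle to exclude myopathy.
- For another agent in the plasma, screen retained aliquots and affected mice, and check whether cases cluster by donor, batch or cage. Healthy controls don't exclude something peculiar to the infected donors.

Histology plus immunohistochemistry should separate these fastest. At the next humane endpoint, fix half the brain and most of the cord, since lesions can be segmental, and freeze the other half and short intervening cord pieces. Collect matched controls with separate instruments. Sample healthy-looking recipients at the final cull too, as they can carry cord deposits.

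Specific deposits or seeding activity with matching lesions would strongly support prion disease, but amplification can miss these forms. If it remains unexplained, ask a prion reference laboratory about testing transmissibility. Meanwhile, keep vCJD containment and record these mice as blot-negative with suspected atypical disease.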